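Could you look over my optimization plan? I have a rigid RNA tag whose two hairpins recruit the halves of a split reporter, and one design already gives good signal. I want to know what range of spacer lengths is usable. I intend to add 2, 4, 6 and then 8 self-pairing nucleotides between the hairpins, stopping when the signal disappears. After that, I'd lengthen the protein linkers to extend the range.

Keep going after the signal disappears, because a second usable window probably lies beyond it.

1. Fold every full tag and count added base pairs, starting from half the added nucleotides. Each pair contributes roughly 33 degrees and 0.28 nm. Your longest design adds only four pairs, or about 130 degrees, so you would stop near the worst orientation.

2. Extend the series to 24 added nucleotides. Expect darkness around 8 to 12, roughly a half turn, and partial recovery around 18 to 22, roughly a full turn. Once the hairpins are realigned, distance only weakens the signal.

3. Titrate the RNA, since an excess separates the reporter halves. Compare matched amounts against reporter without RNA, including single hairpins and a binding mutant as negatives.

4. Try both hairpin orders before touching the linkers. Longer linkers offer modest gains and are unlikely to rescue a hairpin facing away.

Those windows are inferred from a single scaffold family, so let your series set the boundaries, and check dark tags for misfolding.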